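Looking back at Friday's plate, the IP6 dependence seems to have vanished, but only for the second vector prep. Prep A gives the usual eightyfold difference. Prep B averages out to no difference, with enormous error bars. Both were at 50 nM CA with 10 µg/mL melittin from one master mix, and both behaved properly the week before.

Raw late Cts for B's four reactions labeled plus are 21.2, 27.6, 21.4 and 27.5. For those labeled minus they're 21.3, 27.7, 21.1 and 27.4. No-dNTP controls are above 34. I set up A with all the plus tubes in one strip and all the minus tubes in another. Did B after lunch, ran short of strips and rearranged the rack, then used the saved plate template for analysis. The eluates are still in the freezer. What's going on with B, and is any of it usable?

B almost certainly worked, and the saved template no longer matches the rearranged tubes. The Cts form two tight groups of four, averaging 21.25 and 27.55. That 6.3-cycle gap is about eightyfold, just like A. You probably loaded alternating plus and minus reactions, then analyzed them as blocks.

If tube labels or notes establish the true order independently, correct the map, document the change and use the data. If the eluates are labeled by condition, rerunning the qPCR will settle a loading mix-up, though it can't reveal which tubes actually received IP6.

Don't assign conditions from the Cts alone, since that assumes the result. Without an independent record, keep A and repeat B's reactions. Next time, photograph the labeled rack before loading.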